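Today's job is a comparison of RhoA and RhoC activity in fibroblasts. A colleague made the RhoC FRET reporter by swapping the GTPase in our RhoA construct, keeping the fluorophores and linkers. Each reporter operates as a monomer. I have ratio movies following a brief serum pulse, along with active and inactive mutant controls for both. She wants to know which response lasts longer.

What matters most is fitting both recoveries the same way, after correcting for background and bleaching. A copied tagging design would worry me in something like CaMKII, where tags can disrupt one isoform's assembly and so curtail the phosphorylation between neighbours that prolongs activity. These reporters operate as monomers, so that cause is absent and I need no assembly checks. I will confirm each reporter's range with the mutants, fit an exponential to each cell's falling ratio, and compare the decay times across independent experiments, with confidence intervals.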